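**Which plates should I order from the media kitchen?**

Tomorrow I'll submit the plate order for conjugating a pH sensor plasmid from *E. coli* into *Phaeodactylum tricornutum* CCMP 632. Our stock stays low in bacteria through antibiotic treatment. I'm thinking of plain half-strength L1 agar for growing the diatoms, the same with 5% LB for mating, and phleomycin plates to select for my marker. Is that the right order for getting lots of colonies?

**Best answer:** Replace the plain growth plates with more of the mating agar: half-strength L1, 1% agar and 5% LB. Although the diatom photosynthesizes, antibiotic-treated CCMP 632 grown for four days on this medium gives more than twice the cells and more than twice the colonies per cell. Your current order would give up over half your clones.

Grow the lawns at 18°C with 14 hours of light daily, and resuspend at 5 × 10⁸ cells/mL on day four. Order LB plates for growth and mating, and LB-free ones for selection.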